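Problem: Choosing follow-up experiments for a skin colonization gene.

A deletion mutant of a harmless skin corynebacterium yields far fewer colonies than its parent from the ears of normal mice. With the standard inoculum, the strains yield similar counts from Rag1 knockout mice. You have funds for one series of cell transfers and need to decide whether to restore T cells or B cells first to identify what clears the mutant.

Postpone the transfers until you have compared the strains at lower inocula in Rag1 knockouts. Both options assume that lymphocytes cause the defect, which equal counts at one dose cannot establish. A mutant that simply attaches badly may catch up in a permissive animal, yet fall far behind with a tenth as many cells.

1. Apply each strain at the standard dose and one tenth of it, going lower if needed.
2. Find a dose that separates them while the parent colonizes reliably, well above the detection limit.
3. Repeat with about ten new mice per group, adding a complemented mutant. Report all doses.

If the defect returns, the gene does something independent of lymphocytes, so consider attachment or innate defense assays. An additional adaptive role remains possible. Test it through the strain-by-host interaction on log10 counts, with both hosts given identical doses.

Transfers are also well motivated if the strains stay equivalent near the parent's colonization threshold and the defect in normal mice appears as adaptive responses develop.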